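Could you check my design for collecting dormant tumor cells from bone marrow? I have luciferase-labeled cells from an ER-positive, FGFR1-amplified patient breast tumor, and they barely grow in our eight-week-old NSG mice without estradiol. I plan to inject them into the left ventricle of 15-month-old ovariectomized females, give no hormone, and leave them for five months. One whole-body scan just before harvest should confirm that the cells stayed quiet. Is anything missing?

Those cells may not stay quiet. You measured their estradiol requirement in young mice, but aged hosts can support ER-positive metastases in both body and brain without supplementation, even after ovariectomy. Plan for systemic outgrowth in most or all animals. Evidence comes from few lines, so first pilot your cells in 15-month-old ovariectomized mice. Image head and body separately each week against a tumor-free mouse, set humane endpoints for systemic burden, and examine bones and organs ex vivo. If signals climb, you cannot treat this cohort as a dormancy model.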